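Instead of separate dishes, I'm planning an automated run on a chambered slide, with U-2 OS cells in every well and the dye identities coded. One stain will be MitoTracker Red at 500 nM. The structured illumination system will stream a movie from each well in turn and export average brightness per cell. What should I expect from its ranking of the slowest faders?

I should expect it to flatter MitoTracker Red. Coding the wells won't change the fact that this dye turns up in the endoplasmic reticulum within tens of frames, and the export counts that light. Its apparent lead could vanish inside mitochondria.

I'll save the images and measure mean mitochondrial intensity frame by frame. Automatic thresholding is my first try, with a look at whether it keeps faint mitochondria and rejects reticulum. Then I'll overlay the exported curves. Where they part, my ranking follows the mitochondria.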